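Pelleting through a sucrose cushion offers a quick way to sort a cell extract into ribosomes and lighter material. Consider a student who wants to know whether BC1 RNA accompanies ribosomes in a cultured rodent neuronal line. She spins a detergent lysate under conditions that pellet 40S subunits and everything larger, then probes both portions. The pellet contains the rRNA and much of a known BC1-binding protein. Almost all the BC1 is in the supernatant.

A cushion, like a gradient, reveals only complexes that survive lysis and centrifugation. An RNA separated from its partner may have been shed along the way. Mild fixation may not prevent this, as retention can require about 2% formaldehyde. That figure rests on limited gradient work, so it must be calibrated for a cushion.

1. Treat cells with 100 µg/mL cycloheximide for 5 minutes, and include it thereafter.
2. Rock parallel cultures in serum-free medium with 0, 0.5, 1, 2 and 3% methanol-free formaldehyde for 10 minutes at room temperature. Add glycine to 100 mM and promptly wash in cold PBS.
3. Resuspend in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors. Add Triton X-100 and deoxycholate to 0.5% each.
4. Sonicate on ice five times for 10 seconds at about 30% output. Heavily fixed cells need this force, and their polysomes endure it.
5. Clear for 10 minutes in the cold, filter at 0.45 µm and spin through the cushion. Save some lysate to judge lysis by rRNA yield.
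6. Combine 400 µL of supernatant or resuspended pellet with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour at 42°C and another at 55°C, then purify RNA.
7. Calculate pellet BC1 divided by pellet plus supernatant BC1, correcting for volumes. Use the dose at which this levels off, or the highest giving efficient lysis.

A pellet also collects aggregates, so examine the chosen condition on a 10–50% gradient. Broad peaks are normal and are no reason to lower the dose. Identify them by rRNA, and check that the partner follows BC1, eIF3 remains concentrated at 40S and an unrelated small RNA stays light. Confirm with an unfixed pulldown, and describe the result as cosedimentation, since it does not measure absolute occupancy.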